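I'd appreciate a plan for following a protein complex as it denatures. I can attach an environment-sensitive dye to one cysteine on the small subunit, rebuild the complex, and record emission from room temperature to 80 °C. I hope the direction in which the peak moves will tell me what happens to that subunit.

Record the labelled subunit on its own, both cool and throughout heating, and compare it with the unheated complex. Strip out unreacted dye beforehand, match the conditions and repeat the scans. Direction alone can mislead, because myosin's AEDANS-labelled essential light chain is some 5 nm bluer when unbound, which mimics burial.

If your subunit never reads bluer, explore burial or aggregation for any blue step. If it ever does, claim release only when other evidence accounts for when the step occurs and how large it is. Until then, report both possibilities.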